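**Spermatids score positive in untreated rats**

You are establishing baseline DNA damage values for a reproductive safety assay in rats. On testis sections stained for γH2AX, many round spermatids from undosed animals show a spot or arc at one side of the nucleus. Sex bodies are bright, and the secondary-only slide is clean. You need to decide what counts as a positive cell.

**Possible cause:** The antibody may be binding the acrosome, which sits close enough to contaminate a DAPI outline. This is an unconfirmed suggestion from mice, where labs report conflicting findings, so test it in your rats. Your controls cannot exclude it, because neither tests what else the primary binds.

**Check:** Co-stain normal testis with about 5 µg/mL peanut agglutinin. Acquire well-separated channels sequentially at about 0.3 µm spacing, with single-stain controls. Stage by stage, inspect planes and orthogonal views for γH2AX following the acrosomal granule, cap or ridge.

**Remedy:** At overlapping stages only, enlarge the acrosome mask by the measured optical blur, which is greater axially, and remove it from the nuclear region. Call a round spermatid positive when a remaining focus reaches twice nucleoplasmic background across two planes, calibrating this on untreated and irradiated tissue. Report inseparable cells as unscorable. Elongating spermatids naturally contain γH2AX, so compare their background-subtracted mean intensities at matched steps.

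**Verification:** Repeat the analysis unmasked and with a wider margin. Confirm treatment effects with an independent antibody and TUNEL.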